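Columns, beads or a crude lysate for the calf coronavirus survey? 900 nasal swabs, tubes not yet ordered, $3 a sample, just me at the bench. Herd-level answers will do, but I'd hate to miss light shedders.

I'd use magnetic beads on pools of five from the same herd. That makes 180 extractions with $15 per pool, enough for tubes, extraction and duplicate RT-qPCR. Pooling costs a lone positive about 2.3 cycles, but purification wins much of that back by concentrating the RNA.

Order leakproof tubes with 1 mL of PBS or viral transport medium, ship cold and store at -80°C. Combine 100 µL from each swab, extract 200 µL on a 96-well magnet, elute in 50 µL and use 5 µL per reaction. Include an RNA spike to reveal inhibition and extraction blanks on each plate. Keep the originals to retest doubtful pools individually.

First, try a few weak positives mixed with four negatives, and drop to pools of three if they disappear. Columns are fine if you lack a magnet, just more tedious. Crude lysate suits cheap individual results but is likelier to miss light shedders.

If you can't keep samples cold, order an inactivating guanidine medium compatible with your beads. It rules out direct PCR and must never meet bleach. More cheaply, prefill tubes up to two weeks ahead with 1 mL of 0.4 mg/mL proteinase K in nuclease-free water. This can preserve coronavirus RNA for three days at room temperature, probably by destroying nasal RNases. It's unproven for calves, so first compare weak positives in calf mucus before and after your warmest, longest journey. Neither option allows culture.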